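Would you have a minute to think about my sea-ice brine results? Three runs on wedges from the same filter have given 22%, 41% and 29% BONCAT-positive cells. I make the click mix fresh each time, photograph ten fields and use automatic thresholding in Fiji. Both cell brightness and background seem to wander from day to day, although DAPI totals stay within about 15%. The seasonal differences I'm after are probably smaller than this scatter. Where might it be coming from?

The automatic threshold is my first suspect, because it moves with each image's brightness and background. I'd check these in order:

- Reanalyse your existing images using DAPI outlines, local background subtraction and a cutoff at the 99th percentile of each run's killed control. If the runs converge, it was mostly thresholding.
- Image one slide on two days with fixed exposure and a warmed-up lamp. Any substantial change beyond fading implicates the microscope.
- Click three wedges together. If they agree, suspect variation between runs, and standardise fresh ascorbate, timing and washes. If they don't, suspect patchiness, and count at least 20 fields and 1,000 cells.

If many cells barely clear the background, small drifts will flip them. Try picolyl azide for more signal, and lower the background by clicking before any agarose embedding and transferring cells to gelatine-coated slides, checking recovery.

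For the seasonal comparison, mix seasons within each batch and include a reference wedge every time, so leftover drift can't pass for a trend.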